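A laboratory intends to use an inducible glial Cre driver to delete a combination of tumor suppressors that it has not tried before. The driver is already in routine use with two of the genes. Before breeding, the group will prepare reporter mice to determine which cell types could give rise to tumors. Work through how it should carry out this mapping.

Question 1. What should the group examine besides glia, and why?

It should examine blood vessels, including those in skin. One GFAP-CreER line is active in rare skin endothelial cells. Removing Pten and Trp53 with it produces no cutaneous vascular lesions, while removing Ptpn12 as well produces angiosarcoma in nearly every mouse. A familiar cross can thus conceal a lineage, and each driver needs its own check.

Question 2. How should the search be done?

Induce reporters with the intended regimen, keeping uninduced and Cre-negative controls. Co-stain for CD31, find the vessels, and only then look for reporter, confirming it in confocal stacks. Sample several sites and animals. With independent labeling, zero positives among N endothelial cells sets a 95% upper bound of about 3/N, a detection limit that does not certify safety.

Question 3. What if only a few endothelial cells are labeled, with none in Cre-negative mice?

The driver reaches endothelium, and the gene combination will decide whether angiosarcoma forms. The group should treat those cells as a possible source, monitor for dark skin lesions and seek internal tumors at necropsy.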